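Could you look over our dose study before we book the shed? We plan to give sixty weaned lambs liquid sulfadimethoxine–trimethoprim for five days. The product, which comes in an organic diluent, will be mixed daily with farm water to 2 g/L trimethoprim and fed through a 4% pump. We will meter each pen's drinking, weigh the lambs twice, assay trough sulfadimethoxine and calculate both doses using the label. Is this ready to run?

Your calculation has one ingredient reporting for another after both have sat in a tank and travelled down a pipe. A label describes the bottle. Once a formulation is mixed with water, its solvent is diluted, and the less soluble component can stay behind while its partner flows on.

Here the drug you are measuring is the good traveller. With a stock like yours, trimethoprim can reach the troughs at about 5% of target while sulfadimethoxine is close to full strength, probably because of precipitation. You could report more than ten times the trimethoprim that the lambs swallow. The organic diluent is no guarantee, and the shortfall can be there while the stock still looks fresh and uniform.

So amend the plan before you start. Test the stock in farm water, at shed temperature, for the full day between renewals. During treatment, assay both drugs in the stock and at several troughs, before each renewal and about 1, 4, 8 and 12 hours afterwards. Divide each result by its target. If both are low early on, the lines are probably still filling, but if one stays low, it is being selectively lost. Then calculate each drug's daily dose from its own trough results, summing concentration (mg/L) times intake (L/kg) over the sampling intervals.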